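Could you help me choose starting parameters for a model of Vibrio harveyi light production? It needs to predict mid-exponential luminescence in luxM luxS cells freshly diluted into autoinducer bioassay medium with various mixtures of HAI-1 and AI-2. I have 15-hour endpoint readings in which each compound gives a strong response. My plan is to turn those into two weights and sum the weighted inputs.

First list the signals present at each reading. Your 15-hour cultures may contain their own CAI-1, so those weights could overstate early HAI-1 induction a hundredfold or more.

Include CAI-1 as a third input that rises near stationary phase. For early predictions, set AI-2 alone to 1 and equimolar HAI-1 alone to about 0.001. Add an interaction that lets HAI-1 double the output at 0.1–0.25 µM AI-2, which a weighted sum cannot capture.

These values are provisional because reports conflict. Before fitting, measure each signal and the pair, both early and late.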